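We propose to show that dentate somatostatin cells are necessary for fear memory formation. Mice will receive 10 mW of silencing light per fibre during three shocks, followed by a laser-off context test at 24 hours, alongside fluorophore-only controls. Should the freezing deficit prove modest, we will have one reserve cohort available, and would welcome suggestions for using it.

Review: Whatever its size, the deficit will be measured after removing an influence under which the animals learned. Such an influence can become a key to retrieval. Yours probably favours storage in disinhibited neurons; natural recall can stay intact, but if the context alone struggles to engage them, even a modest deficit could exaggerate what was lost. The evidence from different labs is mixed, which makes a direct check worthwhile.

Use the reserve cohort to ask whether renewed silencing uncovers the memory, since laser-off freezing cannot establish that formation failed. A day after training, run shock-free sessions of two minutes off, three at the same 10 mW and two off. Counterbalance the training context with a distinctly novel one, where leftover natural recall is less likely to mask a rise, and measure laser-off recall last. Include opsin mice shocked without light. If only the paired opsin group freezes reversibly to light, in either context, revise the claim to poor retrieval of a memory that formed.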